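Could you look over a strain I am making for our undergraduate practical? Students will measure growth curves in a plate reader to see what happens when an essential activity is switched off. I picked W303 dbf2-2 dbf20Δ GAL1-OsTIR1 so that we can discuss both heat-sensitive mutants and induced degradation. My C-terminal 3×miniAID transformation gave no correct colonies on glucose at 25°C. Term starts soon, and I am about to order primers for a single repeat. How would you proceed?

Put CDC14-TAB6-1 into your recipient first, by crossing or integration, and check it by sequencing. Skip the new primers. Even a single C-terminal repeat is lethal in dbf2-2 dbf20Δ, with no galactose or auxin present, because the tag further impairs the cell's only source of this kinase. The dominant CDC14 allele lets the phosphatase leave the nucleolus more easily, so the cells manage with less Dbf2 activity.

Then reuse your three-repeat cassette with kanMX selection on YPD plus G418 at 25°C. Make sure the dbf2-2 mutations survived integration.

Your demonstration should still work, as induced degradation stops the rescued strain from proliferating. Before class, spot it beside its untagged parent at 30°C on YPD and on 2% raffinose plus 1% galactose, with and without 0.1–0.25 mM indoleacetic acid. Only tagged cells given both inducers should fail.

Give students that bypass-carrying parent as their control, and pilot the liquid cultures yourself. Explain that a flat curve proves neither complete protein loss nor a uniform arrest, since some cells can rebud.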